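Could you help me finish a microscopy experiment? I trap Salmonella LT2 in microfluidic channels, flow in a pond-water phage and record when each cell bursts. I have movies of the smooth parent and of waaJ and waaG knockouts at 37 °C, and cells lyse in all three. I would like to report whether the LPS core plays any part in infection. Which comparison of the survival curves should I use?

The decisive comparison needs another strain. Both knockouts have lost O-antigen along with part of the core, so they may be dying through a newly accessible protein receptor. Even identical curves would leave the parent's requirements unknown.

1. Load ΔwaaB and its complemented strain beside the parent. This deletion removes a side-branch galactose while preserving O-antigen. Verify a full ladder on a silver-stained gel first, since patchy coverage could expose proteins.
2. Compare your existing knockouts with ΔwaaL, which has the entire core but no O-antigen.
3. Assay binding in tubes for every strain, including those that burst. Try 0.01 phage per cell for 20 minutes, spin, and take 1 − (supernatant titre / cell-free control titre). Continuous phage flow can kill cells that bind poorly.

If ΔwaaB survives and its complement lyses, report that normal infection requires the galactose. If it lyses too, report that this sugar is dispensable and the main chain remains untested in smooth cells. Evidence for such a bypass comes from a single phage, so yours may behave differently.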